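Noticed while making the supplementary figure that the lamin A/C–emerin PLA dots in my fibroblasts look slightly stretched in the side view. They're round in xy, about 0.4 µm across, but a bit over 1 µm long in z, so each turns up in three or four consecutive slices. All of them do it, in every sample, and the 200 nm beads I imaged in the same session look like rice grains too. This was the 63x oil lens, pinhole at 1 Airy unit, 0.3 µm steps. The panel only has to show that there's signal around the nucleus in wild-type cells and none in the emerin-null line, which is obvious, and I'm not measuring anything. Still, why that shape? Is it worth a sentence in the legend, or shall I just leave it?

Nothing is wrong. You're seeing the microscope's point spread function, the shape it gives to any very small object, and the panel is fine as it is.

An objective collects light from only one side of the sample and over a limited cone of angles, so it locates things less sharply in depth than sideways. Even a well-aligned confocal has roughly two and a half to three times poorer resolution in z than in xy. A PLA dot is a ball of amplified DNA a few hundred nanometres across, small enough that this blur largely determines how it looks. Your dimensions have about the expected ratio, and an image just over 1 µm long should appear in three or four slices spaced 0.3 µm apart. Any refractive index mismatch between the oil and the mountant can add a little more stretch.

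The beads settle it. You know they are spherical, yet they look like rice grains too, so the elongation comes from the imaging and says nothing about how lamin A/C and emerin are arranged. There's no reason to reacquire or deconvolve for a comparison of signal against no signal.

If you show only xy images, I'd leave it out of the legend. If the side view stays in, an explanation is optional, and this would cover it: "Puncta appear elongated in z because of the lower axial resolution of the microscope." The objective, pinhole and step size can go in the methods.

For the figure itself, a single slice through the middle of the nucleus usually shows the rim best, because a maximum projection puts dots from the top and bottom of the envelope over the nuclear interior. Use the same display range for both lines, and include a nuclear counterstain if you have one, so readers can see that the blank emerin-null panel contains cells.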